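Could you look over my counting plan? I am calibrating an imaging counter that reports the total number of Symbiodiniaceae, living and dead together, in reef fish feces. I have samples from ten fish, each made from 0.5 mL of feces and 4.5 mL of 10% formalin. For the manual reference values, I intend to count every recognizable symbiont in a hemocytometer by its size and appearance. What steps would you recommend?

Counting by appearance is the standard approach, and its weakness is that a dead symbiont can look just like a living one. That matters when the question is how many were alive at fixation, in which case you would add trypan blue to the fixed material and check it against fixed controls. Your counter reports living and dead cells together, so a recognizable dead cell belongs in your reference value. Go ahead with unstained counts.

1. Working in a fume hood, homogenize each sample for about five seconds. Check that clumps have dispersed, since they make both manual and automated counts unreliable.

2. Pass the suspension through 120 µm nylon mesh followed by 20 µm mesh, and retain what passes through.

3. Mix the filtrate well and divide it between the two methods. Resuspend it before every withdrawal, because the cells settle.

4. Load the hemocytometer and view it in brightfield with a 20× objective. Include round cells roughly 6–12 µm across that show organelles and a prominent pyrenoid or accumulation body. Verify their identity at higher power.

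5. Take eight counts per sample, using one consistent rule for cells touching grid lines. If the grid is crowded, dilute the sample and note the factor.

6. Divide the mean count by the volume examined in milliliters. Multiply by ten for your fixative dilution, and by any further dilution, to obtain cells per milliliter of feces.

7. Run the matching aliquots through the instrument and correct those readings for dilution too. Plot the difference between methods against their mean to see whether disagreement changes with concentration. Each fish contributes one pair of values, including any fish with a zero count.

Describe the reference as total recognizable symbionts per milliliter. It omits fully digested cells, so it should not be read as the number eaten.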